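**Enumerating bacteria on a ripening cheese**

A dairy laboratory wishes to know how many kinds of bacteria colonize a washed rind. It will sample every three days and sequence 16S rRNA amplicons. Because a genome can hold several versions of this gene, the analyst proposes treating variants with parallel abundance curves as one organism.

Nearly parallel curves occur between different bacterial families on the human tongue. Should rinds share this behavior, which remains an open question, the proposal would hide organisms. Classify each correlated pair, then search both sequences against whole genomes of the matching and related taxa. Separate those that clearly belong to different taxa. Join a pair provisionally when one genome contains both and their read ratio stays near its copy ratio throughout ripening. Where similar variants share no available genome, record them as unresolved and state both possible counts.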